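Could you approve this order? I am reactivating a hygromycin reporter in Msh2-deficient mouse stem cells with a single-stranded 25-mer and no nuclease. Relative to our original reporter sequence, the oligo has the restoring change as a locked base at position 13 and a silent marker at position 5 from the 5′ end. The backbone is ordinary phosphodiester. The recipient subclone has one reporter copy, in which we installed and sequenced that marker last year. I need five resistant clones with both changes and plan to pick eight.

Order it as drawn. A new substitution in the 5′ arm is often lost because that arm appears to be cut after annealing, and such a change needs three phosphorothioate linkages immediately on its 3′ side. Your recipient already carries the marker, however, so position 5 simply matches the chromosome. Whether that part of the oligo survives makes no difference to the final sequence. Only the central base has to be delivered, and hygromycin selects for it. Transfect, select, pick your eight colonies and confirm them by routine sequencing.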